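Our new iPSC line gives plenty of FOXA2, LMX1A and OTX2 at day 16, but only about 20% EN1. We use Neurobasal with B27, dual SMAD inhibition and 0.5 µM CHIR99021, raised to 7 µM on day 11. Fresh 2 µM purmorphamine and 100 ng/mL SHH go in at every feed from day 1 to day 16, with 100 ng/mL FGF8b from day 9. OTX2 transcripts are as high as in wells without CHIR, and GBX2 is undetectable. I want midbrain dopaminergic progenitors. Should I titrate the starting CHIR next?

Yes, titrate it. This staining pattern can arise when purmorphamine is withdrawn after about a week, because FOXA2, LMX1A and OTX2 spread while EN1 can still benefit from Hedgehog stimulation. Your cells receive the agonist right up to harvest, so that cause is absent. Undiminished OTX2 transcripts suggest instead that early WNT activity is too weak and the cells are settling anterior to the midbrain domain you want.

1. Set up starting CHIR doses of 0.5, 0.65, 0.8, 1.0 and 1.2 µM from day 0, with wells lacking CHIR as the transcript reference. About 0.8 µM is a reasonable expectation, but lines differ.
2. Match seeding density and medium across wells. Use 100 nM LDN193189 and 10 µM SB431542, removing the latter on day 5.
3. Leave purmorphamine, SHH, FGF8b and the day 11 boost as they are across the dose series, and harvest everything on day 16.
4. Measure OTX2, GBX2 and KROX20 transcripts. Look for a modest fall in OTX2 without induction of the hindbrain genes. A steep fall with rising GBX2 means that you have overshot.
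5. Stain sister wells and calculate the fraction of all nuclei positive for both EN1 and LMX1A. Confirm that FOXA2 remains widespread and that the EN1 cells express OTX2. EN1 alone could favor too high a dose, since anterior hindbrain also makes it.
6. Repeat the promising doses in at least three differentiations, and choose the one with the best consistent double-positive fraction that passes those checks.
7. Mature cells from that condition and confirm that the TH-positive neurons still express EN1 and FOXA2.

If EN1 remains modest at the best starting dose, examine the late boost and the activity of your FGF8b stock in separate experiments. You do not need to add a comparison of Hedgehog durations.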